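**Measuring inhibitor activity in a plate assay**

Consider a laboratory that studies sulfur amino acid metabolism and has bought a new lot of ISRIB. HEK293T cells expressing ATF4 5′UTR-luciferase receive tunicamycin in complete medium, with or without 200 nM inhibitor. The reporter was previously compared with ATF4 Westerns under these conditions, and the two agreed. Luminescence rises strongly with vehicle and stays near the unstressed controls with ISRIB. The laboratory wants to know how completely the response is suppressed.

The standard practice is to read inhibition directly from a validated reporter, and its weakness is that validation under one stress may fail under another. During cysteine/methionine starvation, the reporter is weakly induced, and ISRIB can return it to baseline while endogenous ATF4 is only partly reduced. Such an experiment needs its own blot.

Here, however, the cells are in complete medium and the stress is tunicamycin, the very condition under which the reporter was checked. The laboratory can use the plate readings in the ordinary way.

1. Subtract the instrument background and average the replicate wells for each condition. Use wells that were read at the same time after treatment.
2. Compare unstressed wells with and without ISRIB, as a routine check for an effect of the compound on basal signal.
3. Divide the tunicamycin signal by the unstressed signal to obtain fold induction. A strong rise, well beyond the scatter between wells, provides enough range to distinguish partial from nearly complete inhibition.
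4. Calculate fractional inhibition as (S − I)/(S − U). In this expression, S is the signal with tunicamycin, I is the signal with tunicamycin and ISRIB, and U is the unstressed signal. Zero means no inhibition, and one means a return to baseline.
5. Repeat the calculation for each independent experiment, and report the mean and spread together with the cell line, stressor, dose and time.

Because the treated wells lie near the unstressed controls, the value will be close to one. The appropriate conclusion is that the new lot is active and essentially blocks the tunicamycin-induced ATF4 response, as measured by a reporter validated for that purpose. No additional Western, transcript measurement or decay assay is needed to reach it. The result should be recorded as applying to ER stress, and the lot can be put into use.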